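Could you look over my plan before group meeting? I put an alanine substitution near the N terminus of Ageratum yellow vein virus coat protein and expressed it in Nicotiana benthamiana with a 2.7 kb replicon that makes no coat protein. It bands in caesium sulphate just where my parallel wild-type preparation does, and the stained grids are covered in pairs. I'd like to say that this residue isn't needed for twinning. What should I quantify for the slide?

Quantify the junctions first. With full-length DNA, a protein that cannot twin may still make plentiful doubles, two adjacent isometric shells. They band normally because density mainly reflects the protein-to-DNA ratio.

Set your criteria on wild-type images, then score both samples blind. Accept a pair as geminate (G) only if a straight line crosses its entire width. Tally rounded pairs lacking that line (D), singles (I) and uncertain particles separately. Show G/(G + D + I) and G/(G + D). Your claim holds if true geminates reach wild-type frequency. Meanwhile, label the slide "paired particles".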